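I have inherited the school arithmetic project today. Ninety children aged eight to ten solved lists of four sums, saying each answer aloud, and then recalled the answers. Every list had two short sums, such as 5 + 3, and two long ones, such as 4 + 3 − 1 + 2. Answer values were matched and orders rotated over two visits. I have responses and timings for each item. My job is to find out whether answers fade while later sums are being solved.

I can't just compare delays. Children recall long-sum answers worse, although holding only starts once the sum is finished. With two long sums per list, short-sum answers get more long sums after them, so their advantage could cancel the forgetting. Neither rotation nor matched values prevents that.

I'll score against what each child said, then tabulate by position, own length and later long sums. Delay comparisons must share position and own length. That leaves positions two and three, since own length fixes the delay condition at position one and nothing follows position four.

Then I'll fit logit(probability correct) = child intercept + categorical position + visit + b × own sum is long + d × later long sums, checking positions and visits before pooling. If dropping b pushes d toward zero or above, that suggests masking. Competition from subtotals is an untested explanation, so I'll see whether errors favor them over equally close numbers.

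These lists can't also isolate preceding length, so next time I'll vary every length independently, including the total mix. Either way, d combines time and interference.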